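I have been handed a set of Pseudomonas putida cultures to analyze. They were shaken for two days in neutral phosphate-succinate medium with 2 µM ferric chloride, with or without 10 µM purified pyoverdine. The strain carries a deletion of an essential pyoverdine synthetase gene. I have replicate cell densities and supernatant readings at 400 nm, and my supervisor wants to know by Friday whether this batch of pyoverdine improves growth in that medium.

A quick comparison can get the direction of an effect wrong when the question is whether pyoverdine induces its own synthesis. Ferric chloride leaves a producing strain short of iron, so the control fills with pigment and a supplement that delivers iron looks inhibitory. For that question I would want fresh 2 µM ferrous sulfate, added after the pyoverdine, to get a repressed control.

Does that apply to my flasks? This strain lacks a required synthetase, so it cannot make pyoverdine with either salt. There is no background production to distort the comparison, and my outcome is growth. Poorly available ferric iron is a reasonable condition for seeing whether a siderophore helps.

I will therefore use the cultures as they are. I will subtract the medium blank from the densities, calculate the supplemented mean minus the unsupplemented mean, and give a confidence interval based on independent flasks. The 400 nm readings are not needed for that. If the difference is clearly positive, I will report that this batch improves growth under these conditions.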